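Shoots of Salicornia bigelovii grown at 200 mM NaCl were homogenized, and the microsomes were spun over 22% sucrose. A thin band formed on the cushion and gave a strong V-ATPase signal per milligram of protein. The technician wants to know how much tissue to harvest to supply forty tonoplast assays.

Vesicles sink until the surrounding density matches theirs. At w percent sucrose by weight, density is approximately 0.998 + 0.0038w + 0.000017w² g/mL, so 22% gives 1.09. This plant's tonoplast is estimated at 1.11–1.13, equivalent to 26–31%. It follows that most would cross the cushion, however pure the remaining band looks. Before scaling up, check that estimate on a continuous 20–45% gradient (100,000 × g, 14 hours, 4°C). Find which fractions hold most of the total V-ATPase, measure their sucrose, and collect future preparations between steps just lighter and denser.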